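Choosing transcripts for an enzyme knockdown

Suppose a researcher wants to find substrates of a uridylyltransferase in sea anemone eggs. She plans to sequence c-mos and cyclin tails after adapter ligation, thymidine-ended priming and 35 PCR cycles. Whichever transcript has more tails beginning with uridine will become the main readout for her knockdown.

Candidate selection needs a second, differently prepared library. Amplicons of these transcripts probably overstate first-position uridine: it rivals adenosine there, yet is much scarcer by other methods. Reprocessing the same reads cannot exclude a preparation bias.

The researcher should collect a few dozen junction-spanning reads per transcript from egg-stage ribodepleted RNA-seq, check the UTR boundary against the genome, and divide uridine counts by the tails covering each position. She should commit a transcript to the knockdown only when both methods support the location and approximate frequency of its uridine.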